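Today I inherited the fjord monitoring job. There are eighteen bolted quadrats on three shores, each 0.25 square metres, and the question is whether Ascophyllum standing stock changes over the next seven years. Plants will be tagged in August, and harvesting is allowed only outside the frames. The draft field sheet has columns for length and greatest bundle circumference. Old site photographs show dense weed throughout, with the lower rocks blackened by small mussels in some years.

Those photographs settle my choice, because I need a measurement that survives the heaviest settlement. Length times greatest circumference squared would give the best calibration. But once mussels bind the canopy with byssus, I could only tape around them or rip the shoots apart. The first turns 10% added girth into 21% added weight, which comes and goes like real growth. The second damages my tagged plants. Neither would show in the calibration statistics. I will take girth at the base.

My procedure will be as follows.

1. Everything arising from one holdfast counts as one plant. Its length, L, runs from the holdfast to the farthest tip.
2. On plants longer than 10 cm, I tape around all the shoots 2–3 cm above the holdfast to get c. I score fouling and leave the canopy tangled.
3. Plants of 2–10 cm get a length only. Anything shorter weighs almost nothing and is just tallied.
4. Away from the frames, I measure about 200 plants the same way, then cut, clean and weigh them for B.
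5. I fit ln(B) = a + b ln(L × c), and compare versions using L × c² and L alone. Small plants get their own regression on ln(L). I pool shores only after testing for different slopes.
6. I convert each prediction with exp(predicted ln(B) + s²/2), where s² is the residual variance, then add up each quadrat and divide by 0.25.

Tape height and tension need discipline, since a 10% slip at the base can also shift mass by around 20%. I should expect about double the log-scale scatter, so my conclusions will rest on quadrat totals. I will repeat some readings and harvest a few nearby quadrats as a check.

The inflation and breakage are field observations without measured sizes. Taping fouled outside plants before and after cleaning, and weighing the broken pieces, would show how much they matter here.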